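Four hours after cutting, a brain slice from an old rat weakens its synapses under slow stimulation far less than a younger adult's does. A couple of hours later, most of the gap has closed. The ability emerges more slowly in aged tissue, for reasons still unproven.

Likewise, a mutant enzyme that bursts bacteria may leave a suspension cloudy long after the normal enzyme has cleared it, yet kill about as well by three hours. In each case, an interval sufficient for the vigorous sample turns another's delay into apparent incapacity.

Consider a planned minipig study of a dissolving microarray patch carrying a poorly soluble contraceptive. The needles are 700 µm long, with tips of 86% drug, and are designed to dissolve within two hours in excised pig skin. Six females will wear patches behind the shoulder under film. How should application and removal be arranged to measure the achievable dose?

Excised skin corresponds to the younger slice and the normal enzyme, and living skin to their slower counterparts. Peeling off the patch closes the observation and also withdraws every attached tip. An interval taken from the bench would therefore understate what the patch can deliver.

The size of the delay has to be known from experience. Heavily loaded, poorly soluble tips can require days in living minipigs, possibly because little water reaches them. A day's wear may deliver under 1%, whereas two days can deliver many times more, though variably and on limited evidence.

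Determine wear in the animals themselves, piloting 24, 48 and, say, 72 hours with the final dressing. Examine and assay used patches, and sample plasma before and after removal. Select the shortest tolerated period after which tips have disappeared, residual drug stops falling and plasma drug persists.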